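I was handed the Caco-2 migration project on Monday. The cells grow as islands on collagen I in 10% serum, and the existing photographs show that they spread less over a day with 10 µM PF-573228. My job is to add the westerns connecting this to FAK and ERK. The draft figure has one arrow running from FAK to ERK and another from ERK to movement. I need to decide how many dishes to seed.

I can't predict the blot from those arrows. In these cells, phospho-ERK can climb well past vehicle within an hour and remain high at 24 hours, despite reduced FAK phosphorylation and movement. Elsewhere it falls or holds steady, so I must establish the direction in our cultures.

I'll seed replicate drug and vehicle dishes for both times and probe both kinases. For each time, I'll divide treated phospho/total by vehicle phospho/total and test two-sided. FAK-pY397 will tell me whether the inhibitor worked, however dark the phospho-ERK bands become.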